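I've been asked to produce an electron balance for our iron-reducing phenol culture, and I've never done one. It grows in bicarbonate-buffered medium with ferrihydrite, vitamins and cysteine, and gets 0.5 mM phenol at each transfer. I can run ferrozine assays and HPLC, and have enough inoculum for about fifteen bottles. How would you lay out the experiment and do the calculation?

Compare electrons released from phenol with those recovered as Fe(II). Complete oxidation releases 28 per molecule, so 0.5 mM yields at most 14 mM Fe(II).

1. Supply about 30 mM ferrihydrite. Run five complete bottles, four without phenol, three sterile and three without iron. Keep cysteine identical, since it also reduces iron.
2. Sample at inoculation, then weekly until Fe(II) plateaus. Measure phenol and acetate by HPLC.
3. Extract shaken slurry anoxically in 0.5 M HCl before ferrozine, because most Fe(II) is solid. Use 5 M if magnetite remains.
4. Subtract the phenol-free Fe(II) increase, and correct phenol consumption for sterile losses.
5. Calculate percentage recovery as 100 × net Fe(II) / (28 × phenol consumed − 8 × net acetate formed), all in mM.

Expect roughly 80 to 95%, since biomass takes some.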